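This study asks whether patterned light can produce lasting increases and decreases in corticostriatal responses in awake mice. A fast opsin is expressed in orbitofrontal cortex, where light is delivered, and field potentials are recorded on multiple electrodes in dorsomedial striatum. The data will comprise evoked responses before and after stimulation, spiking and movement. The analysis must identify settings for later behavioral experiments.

Validate each candidate protocol against time-matched, test-pulse-only controls before labeling it potentiating or depressing. Slice recipes carry over to some awake preparations, but here their predictions can be wrong by nearly the entire expected change. Anticipate little effect from theta-burst or 5 Hz, and strong depression from five minutes at 60 Hz. These expectations need local confirmation because support is limited and findings vary among laboratories.

1. Collect 30 minutes of test responses before induction and 30 afterward.
2. Extract peak-to-peak amplitude over the 100 ms following each pulse. Retain electrodes whose baseline responses significantly exceed the preceding 100 ms.
3. For each minute, compute 100 × amplitude / mean baseline amplitude.
4. Average within animals, because correlated electrodes exaggerate significance.
5. Report stimulated change minus control change, with a confidence interval.

Interpret null results alongside evoked spiking, movement and the 60 Hz positive control. Do not attribute protocol differences to frequency alone, since pulse counts also differ. Field potentials alone will not distinguish synaptic change from altered cortical excitability.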